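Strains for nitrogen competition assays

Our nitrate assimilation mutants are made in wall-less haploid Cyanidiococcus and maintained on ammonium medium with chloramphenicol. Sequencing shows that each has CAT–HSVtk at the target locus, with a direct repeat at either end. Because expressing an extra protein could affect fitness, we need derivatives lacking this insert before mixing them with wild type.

Only a tiny fraction of cells lose the insert spontaneously, so outgrowth points to excision only when the drug kills the rest. Ganciclovir serves this purpose in Galdieria, yet CAT–HSVtk Cyanidiococcus continues multiplying in it.

1. Select with 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk converts to a thymidylate synthase inhibitor. Add 10 µg/mL to liquid MA, leaving out chloramphenicol so that recombinants can grow.

2. Prepare dosed and undosed flasks of mutant and wild type. Evidence for this concentration is limited to one haploid background, so also test 5 and 20 µg/mL with unfamiliar strains or media.

3. Look for extensive mutant death and wild-type survival on the seventh day, since that contrast shows selective killing. If the whole range only retards growth, try a different HSVtk-activated drug.

4. Wait approximately two more weeks, however lifeless the flask appears, because the population must rebuild from very few survivors.

5. Genotype isolated clones with primers outside and inside the insert, and confirm that they have lost chloramphenicol resistance. Otherwise, an HSVtk mutant still expressing CAT could enter the competition.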